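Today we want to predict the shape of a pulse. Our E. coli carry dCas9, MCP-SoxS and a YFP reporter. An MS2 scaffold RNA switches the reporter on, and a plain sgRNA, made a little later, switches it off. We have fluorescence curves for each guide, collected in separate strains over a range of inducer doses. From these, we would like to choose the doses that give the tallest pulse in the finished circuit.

You might multiply the two responses together, but that assumes the guides act independently. They draw on one pool of dCas9, and the plain sgRNA seems to win. At equilibrium, the activator's share is roughly Ka·A/(1 + Ka·A + Kr·R), where A and R are the free activating and repressing guides, and Ka and Kr are their affinities. If Kr is much larger, a trace of sgRNA displaces the activator. With both guides aimed at one gene, leak alone could flatten your pulse.

So rebuild before you predict. Put both guides on the b2 scaffold with one 3′ MS2 hairpin. Aim one about 81 bases upstream of the transcription start and the other downstream of the promoter, where it still represses despite recruiting SoxS. Supply MCP-SoxS for both, and keep expression moderate and leak low.

The affinity gap is inferred, and labs disagree about its impact. Therefore, confirm repression at your site, and check that inducing a targetless version of the repressor leaves activation unchanged. Then collect new curves in the combined strain and choose your doses from those.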